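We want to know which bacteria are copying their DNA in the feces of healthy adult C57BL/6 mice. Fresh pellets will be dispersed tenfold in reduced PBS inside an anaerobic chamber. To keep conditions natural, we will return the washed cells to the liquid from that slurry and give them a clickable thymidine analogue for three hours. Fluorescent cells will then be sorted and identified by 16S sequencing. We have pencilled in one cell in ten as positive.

A cell takes up EdU into its DNA only if it replicates during the incubation, so the signal depends on what the tube supports.

It follows that the medium must sustain replication. Tenfold-diluted fecal supernatant probably cannot, and it yields essentially no labeled cells in three hours. The cause is unconfirmed, but one in ten is an unsafe assumption.

Reduced BHI broth does support labeling, and about half can be replaced by supernatant with little loss. Therefore, mix the supernatant 1:1 with reduced BHI containing hemin. Dilute washed cells 1:10 into it and incubate anaerobically with 20 µM EdU for three hours at 37°C. Fix, click and counterstain.

Background also fluoresces, so the labeled fraction is positives divided by DNA-stained cells, minus that ratio in a clicked no-EdU control. Measure it before sorting, alongside a pure-broth tube, since this recipe rests on one laboratory's experience.

Finally, because you supplied nutrients, the sorted taxa show replication potential in this medium. They do not establish who was replicating in the gut.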